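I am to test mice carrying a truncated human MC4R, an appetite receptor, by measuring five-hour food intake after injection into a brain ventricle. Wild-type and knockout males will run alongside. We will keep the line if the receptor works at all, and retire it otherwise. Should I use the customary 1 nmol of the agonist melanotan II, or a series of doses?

One large dose makes me pause, because a forceful stimulus can push weak and healthy systems to the same limit. Yeast deletions that protect against killing by a little glucose can look useless against a lot, possibly because the excess bypasses single pathways. Likewise, mice with human MC4R can respond normally to 200 pmol of the natural agonist α-MSH, yet fail at 40 pmol.

But that only misleads someone who needs to tell weak from normal, and we would keep the line in either case. My distinction is between weak and dead, and no dose can activate a dead receptor. Strong stimulation gives residual function its best chance to show.

I'll give vehicle or 1 nmol melanotan II two hours before darkness, normalize intake to each animal's baseline, and look for suppression beyond any seen in the knockouts.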